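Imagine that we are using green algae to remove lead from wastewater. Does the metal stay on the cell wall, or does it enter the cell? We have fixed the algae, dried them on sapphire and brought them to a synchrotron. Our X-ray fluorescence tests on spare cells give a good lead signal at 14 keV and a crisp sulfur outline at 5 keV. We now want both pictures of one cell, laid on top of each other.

Most of you would draw the outline first. But even a fixed, dried cell can shrink during that scan. Its wall carries the lead inward, and your overlay then suggests uptake that never happened. A reference mark on the sapphire is no help, because the sapphire has kept its size.

So map lead at 14 keV first, and leave 5 keV until last, with the briefest dwell that shows the edge. Photograph the cell before and after. If the outline misses the first scan's zinc edge by more than about a beam width, use the zinc or your initial photograph.

Why might softer X-rays do more harm? In a thin specimen, dose scales as fluence times energy times the mass energy-absorption coefficient. At equal fluence, that is roughly tenfold higher at 5 keV than at 15. This explanation is unproven, and laboratories report mixed outcomes, so scan a spare alga twice and look.

Finally, lead's M line overlaps sulfur, so draw your outline from phosphorus unless you can reliably subtract the lead.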